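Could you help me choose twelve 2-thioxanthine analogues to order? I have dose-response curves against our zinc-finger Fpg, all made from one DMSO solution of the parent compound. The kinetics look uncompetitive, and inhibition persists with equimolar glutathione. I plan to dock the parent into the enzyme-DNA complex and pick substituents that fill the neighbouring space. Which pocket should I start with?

Curves like yours can arise when 2-thioxanthine forms a disulfide in DMSO, which then oxidises the zinc finger. The thione itself does nothing at 400 µM, so you may be docking the wrong molecule. Matching glutathione to compound can leave most of that damage unchecked.

Before ordering, look for disulfide by LC-MS and retest freshly dissolved, reduced material without DMSO. Measure zinc release rates with the dye PAR at 500 nm, at your inhibitory doses. Also assay 0.2 mm-free compound solutions at 0.2 mM with 1 mM TCEP. If zinc escapes and TCEP preserves activity, postpone docking.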